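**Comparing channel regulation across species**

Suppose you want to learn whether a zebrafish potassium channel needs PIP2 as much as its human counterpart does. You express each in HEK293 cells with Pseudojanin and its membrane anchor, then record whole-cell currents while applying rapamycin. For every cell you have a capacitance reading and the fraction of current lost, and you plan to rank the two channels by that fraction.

The ranking could come out backwards. Pseudojanin is active before rapamycin and can nearly silence a highly sensitive channel, leaving little to inhibit. First record each channel without rapamycin, alongside cells carrying phosphatase-dead enzyme plus anchor. Select by fluorescence, retain weak currents, and divide current by capacitance. Then calculate basal inhibition = 1 − (mean active-enzyme density / mean dead-enzyme density).

If densities match, compare rapamycin responses with time-matched dead controls. Otherwise, report the deficit, because the fractions describe only surviving current. The effect varies among channels and laboratories, so check both channels yourself.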